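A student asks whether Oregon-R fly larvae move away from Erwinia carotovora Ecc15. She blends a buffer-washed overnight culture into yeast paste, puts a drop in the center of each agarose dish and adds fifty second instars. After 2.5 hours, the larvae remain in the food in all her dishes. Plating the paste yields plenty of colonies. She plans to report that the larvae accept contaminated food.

**Does her experiment support that report?**

It does so only for agarose. With nutrient agar underneath, most larvae should leave heavily contaminated yeast within that time.

**Why are living bacteria and yeast not enough?**

Colonies demonstrate viability, but not cue production. Stationary-phase Ecc15 apparently needs nutrients from the plate to restart its metabolism. This explanation is inferred, and the cues are unknown.

**What should she do next?**

She should rest patches on LB agar for 30 minutes, add larvae and count again, running agarose dishes and bacteria-free yeast on LB alongside.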